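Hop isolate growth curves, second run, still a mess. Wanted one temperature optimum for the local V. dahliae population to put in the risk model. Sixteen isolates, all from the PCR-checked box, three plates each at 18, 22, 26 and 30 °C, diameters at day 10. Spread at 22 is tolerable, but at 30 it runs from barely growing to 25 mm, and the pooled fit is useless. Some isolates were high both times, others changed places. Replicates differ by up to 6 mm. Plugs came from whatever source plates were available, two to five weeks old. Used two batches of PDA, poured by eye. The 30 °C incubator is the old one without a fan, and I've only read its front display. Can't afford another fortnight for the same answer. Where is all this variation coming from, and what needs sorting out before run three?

My main suspect is the old incubator. At 30 °C, V. dahliae is near its limit, so a degree between shelves matters. Plug age and agar probably add noise, while consistently high isolates may really tolerate heat better.

1. I'll start with the existing data. Replicate scatter mainly at 30 points to the incubator, while scatter everywhere points to plugs or agar.
2. I'll log each shelf for 48 hours with a checked probe in water. If positions differ by over 0.5 °C, I need one verified shelf or a fan incubator.
3. Source plates must match, so I'll cut 5 mm plugs from the margins of ten-day cultures.
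4. I'll use one PDA batch, measure 20 ml per plate and randomise positions.
5. I'll check the consistently poor and strong growers at 30 for microsclerotia, and confirm that our PCR excludes V. nonalfalfae, which also infects hop and tolerates less heat. If we used Df/Dr, it may also have passed the lookalike Gibellulopsis nigrescens, so I'll sequence ITS from any without microsclerotia.
6. I'll add 24 °C and calculate growth rates from two perpendicular diameters on days 4, 7 and 10.

For the model, I'll fit each isolate separately against measured temperature, then use the mean optimum and its spread. That's worth trying on the existing runs first. If the risk output barely changes across those optima, I may not need run three.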